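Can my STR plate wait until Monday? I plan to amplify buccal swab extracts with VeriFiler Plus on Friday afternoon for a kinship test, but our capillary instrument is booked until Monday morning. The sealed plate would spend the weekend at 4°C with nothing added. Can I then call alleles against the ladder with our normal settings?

Refrigerate the plate and call the alleles as you normally would.

A wait like this does matter with some kits, because Taq stays active once cycling is over. With AGCU Y43CS, a peak about one base too long builds up even at 4°C, and at room temperature it replaces susceptible alleles within days. Such product needs to go straight to −20°C, or receive EDTA to about 3 mM or three volumes of formamide. With a Taq assay whose behavior I didn't know, I would allow for the same possibility and compare fresh with stored product before relying on the fridge.

You are using VeriFiler Plus, though, which does not develop that shift over ten days of refrigeration. Friday to Monday is comfortably inside that span. Its longer amplicons do lose signal within a week at room temperature, but your plate will be cold.

Put it in the fridge on Friday, protected from light, and run it on Monday with your usual ladder, controls and settings.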